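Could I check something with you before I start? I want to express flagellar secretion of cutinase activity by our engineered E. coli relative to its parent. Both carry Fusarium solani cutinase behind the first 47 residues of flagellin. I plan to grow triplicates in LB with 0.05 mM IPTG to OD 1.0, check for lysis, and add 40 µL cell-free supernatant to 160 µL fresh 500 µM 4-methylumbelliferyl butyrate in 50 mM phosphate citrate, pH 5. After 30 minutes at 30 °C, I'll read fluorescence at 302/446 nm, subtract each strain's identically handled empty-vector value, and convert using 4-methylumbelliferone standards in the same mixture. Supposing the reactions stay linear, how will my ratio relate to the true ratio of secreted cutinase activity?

The butyrate ester can be cleaved by host esterases and hydrolyses slowly by itself, while LB adds fluorescence. However, pH 5 suppresses spontaneous hydrolysis, intact E. coli releases little esterase, and each strain's empty-vector subtraction removes what remains. A bias would require cutinase expression itself to release enough host esterase to rival the cutinase signal, which is unlikely if your lysis check is clean.

The acidic buffer also slows cutinase and keeps 4-methylumbelliferone protonated. The slowing applies equally to both strains, since similar spent broths diluted fivefold into buffer will reach nearly the same pH. The protonated product absorbs at 302 nm and still emits near 446 nm, so you need no alkaline stop.

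Finally, LB and unreacted substrate absorb some of the excitation light. That loss may be substantial, but it should be nearly equal between strains, and standards in the same mixture account for it.

With linear reactions and the parent's signal clearly above its blank, your ratio should match the true ratio of secreted cutinase activity within experimental error. The absolute rates apply only to these assay conditions, but the shared factors cancel, so you can go ahead as planned.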